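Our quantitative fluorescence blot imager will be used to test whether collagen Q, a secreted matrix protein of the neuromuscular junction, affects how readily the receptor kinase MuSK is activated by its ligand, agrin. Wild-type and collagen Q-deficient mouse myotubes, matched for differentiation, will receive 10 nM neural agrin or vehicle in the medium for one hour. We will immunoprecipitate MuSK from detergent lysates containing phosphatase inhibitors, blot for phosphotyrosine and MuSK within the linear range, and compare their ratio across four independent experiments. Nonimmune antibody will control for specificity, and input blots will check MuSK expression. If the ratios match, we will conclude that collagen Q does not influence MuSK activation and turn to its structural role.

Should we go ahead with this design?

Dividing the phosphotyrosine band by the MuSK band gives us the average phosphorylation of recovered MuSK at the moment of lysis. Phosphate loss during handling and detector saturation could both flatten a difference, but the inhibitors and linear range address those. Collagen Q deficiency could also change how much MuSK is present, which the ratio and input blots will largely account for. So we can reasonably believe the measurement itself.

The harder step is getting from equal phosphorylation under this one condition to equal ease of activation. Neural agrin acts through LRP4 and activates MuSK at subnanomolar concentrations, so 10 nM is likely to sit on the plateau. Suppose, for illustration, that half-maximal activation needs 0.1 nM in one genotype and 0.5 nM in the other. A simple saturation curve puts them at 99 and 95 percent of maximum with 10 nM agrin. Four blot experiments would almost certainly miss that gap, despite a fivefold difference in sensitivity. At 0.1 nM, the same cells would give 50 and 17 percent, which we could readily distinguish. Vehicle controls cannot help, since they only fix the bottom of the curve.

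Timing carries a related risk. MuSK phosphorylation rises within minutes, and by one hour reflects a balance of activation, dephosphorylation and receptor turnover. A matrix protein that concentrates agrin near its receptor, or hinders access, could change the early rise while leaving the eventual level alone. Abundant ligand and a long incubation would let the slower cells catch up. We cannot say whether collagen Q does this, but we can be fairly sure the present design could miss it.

Would a gentler, shorter stimulus make equal ratios conclusive? We add agrin outside intact cells, yet divide by all the MuSK in a detergent lysate, including internal molecules that never met it. Our ratio therefore reflects both the fraction exposed and how strongly that fraction responds. Exposing 60 percent and activating a third gives the same result as exposing 40 percent and activating half. Input blots would look identical too. A matrix protein might help retain receptors at the membrane, although that remains a suspicion until we measure it.

We should go ahead only after adding a surface measurement, treating unstimulated sister cultures with a biotin reagent that cannot enter cells and blotting the streptavidin-bound MuSK. We would then present overall phosphorylation, surface abundance and phosphorylation per surface receptor together, allowing for any change in total MuSK. A subnanomolar dose and a fifteen-minute sample would guard against the plateau. Agreement on all these measures would give us reasonable, though not complete, confidence in moving to the structural role.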